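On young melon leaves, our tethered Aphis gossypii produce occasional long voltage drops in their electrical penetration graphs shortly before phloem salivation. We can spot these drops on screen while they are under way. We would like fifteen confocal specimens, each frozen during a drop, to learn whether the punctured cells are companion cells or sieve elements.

Each drop arises when stylet tips puncture a cell, so identifying that cell requires them to remain there. Nitrogen falling directly on the aphid tends to knock it loose and withdraw them. It follows that something must intercept the stream, and a thin melon blade can do so while freezing through. Turn the leaf so that the aphid dangles underneath, and pour on top during the drop.

Experience, without a measured comparison, supports this arrangement. Expect retention of just one third to one half, so fifteen specimens require 30 to 45 freezes before allowing for dissection losses.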